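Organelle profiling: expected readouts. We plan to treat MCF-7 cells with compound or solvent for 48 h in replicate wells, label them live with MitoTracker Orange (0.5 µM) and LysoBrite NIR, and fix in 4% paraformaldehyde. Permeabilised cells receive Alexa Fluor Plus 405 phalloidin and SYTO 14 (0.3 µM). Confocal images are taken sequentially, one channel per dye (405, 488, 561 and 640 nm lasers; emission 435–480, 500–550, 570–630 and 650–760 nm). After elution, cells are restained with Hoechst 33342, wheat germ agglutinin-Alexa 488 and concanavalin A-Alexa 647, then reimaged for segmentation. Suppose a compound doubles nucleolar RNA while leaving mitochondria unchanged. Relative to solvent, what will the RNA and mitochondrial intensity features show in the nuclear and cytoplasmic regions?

Nuclear RNA intensity will rise, up to about twofold in nucleoli and less across the whole nucleus. Nuclear "mitochondrial" intensity will probably rise too, as an artefact, while both cytoplasmic readouts should stay near solvent values.

Sequential imaging prevents SYTO 14 excited at 488 nm from entering the mitochondrial image. However, the 561 nm laser also excites it weakly, and its emission extends well into 570–630 nm. In cytoplasm, bright MitoTracker should swamp this contribution. Nucleoli concentrate SYTO 14 and contain no mitochondria, so even a small leak can matter there. Measure it in wells stained with SYTO 14 alone, then subtract it or exclude nuclear mitochondrial features.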